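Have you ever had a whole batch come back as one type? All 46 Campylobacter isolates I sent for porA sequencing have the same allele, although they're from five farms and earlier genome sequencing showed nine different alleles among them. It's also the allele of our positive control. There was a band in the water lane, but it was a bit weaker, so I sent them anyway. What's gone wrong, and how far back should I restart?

This is almost certainly contamination with your positive control's DNA or, more likely, its amplicon. Even a weaker band in the water lane invalidates the run. Discard all 46 results and restart at PCR setup, going further back only if the extracts are contaminated.

The likeliest source is shared water, primers or master mix, followed by pipettes or a bench used for PCR products. Replace opened reagents, including primer stocks if suspect. Clean with fresh 10% household bleach, then water, and set up with filter tips and pipettes kept away from amplified DNA.

Then test four or five existing extracts known to carry different alleles, alongside several water blanks and your extraction blank, if you have one. Leave out the positive control this time, and sequence the products.

Clean blanks and the expected alleles mean you can repeat all 46 from existing DNA. If the water is clean but the control allele persists, re-extract from fresh cultures of your frozen stocks, which should be fine. If the water still amplifies, set up in another lab with their reagents and pipettes.

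For the full run, add a diluted positive control last and send nothing unless the blanks are clean. Before spending anything, though, check whether the earlier genomes cover all 46, since calling porA from those through PubMLST may be all you need.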